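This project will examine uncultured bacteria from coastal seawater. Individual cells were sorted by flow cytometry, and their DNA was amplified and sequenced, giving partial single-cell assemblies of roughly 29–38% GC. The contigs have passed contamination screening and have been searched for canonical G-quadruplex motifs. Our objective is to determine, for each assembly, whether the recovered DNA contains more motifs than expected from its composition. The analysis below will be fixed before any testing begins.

The primary reference will be 1,000 randomized versions of each assembly, made by dinucleotide-preserving shuffling inside consecutive 1-kb windows. Windows will be reassembled in their original order within each contig, and both strands will be scanned under identical rules.

This scale is specified because single-cell contigs, like finished chromosomes, can contain G-rich tracts extending over kilobases. These yield disproportionately many chance motifs. Randomizing entire contigs dilutes them and exaggerates enrichment, so that analysis will serve only as a baseline.

With k randomizations matching or exceeding the observed count, p will be (k + 1)/1,001. We will tabulate counts and log2((observed + 0.5)/(null mean + 0.5)).

Because 1 kb is not a proven optimum, we will repeat the test at 200 bp, where a motif's own guanines may mask true signal. We will also profile runs of three or more guanines in 200-bp bins out to 1 kb from motifs, excluding the motifs themselves. Densities above the assembly average will mark the baseline as inadequate. Conclusions will cover only predicted motifs in recovered sequence.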